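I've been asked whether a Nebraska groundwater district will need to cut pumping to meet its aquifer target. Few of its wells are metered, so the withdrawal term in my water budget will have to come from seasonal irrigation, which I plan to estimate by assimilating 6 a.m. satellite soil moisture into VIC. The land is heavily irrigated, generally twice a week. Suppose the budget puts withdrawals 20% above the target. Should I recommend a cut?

That whole excess could come from how I tell the model to water. In VIC under these conditions, twice-weekly pulses leave wetter soil than an equal continuous supply. A constant-rate retrieval makes up the difference with about a third too much water, while correlating beautifully from week to week. A district pumping slightly under its target could therefore appear 20% over.

Labs get differing results on this, so I need the size in my own setup. I'll apply one total both continuously and twice weekly, then run a different total to get S, the change in mean 6 a.m. moisture per millimeter applied. Pulsed moisture minus continuous moisture, divided by S, is the irrigation error headed for my budget.

If it could change the advice, my priority is getting the growers' watering days and hours into every ensemble member. That removes most of the bias, typically leaving about 15% or less. Failing that, I'll carry each plausible schedule through the budget. I'll also look for a model–satellite offset over similar unirrigated land, since just over 0.01 cm³/cm³ can shift totals by more than a fifth.

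I'll recommend a cut if the excess outlasts those uncertainties, and ask for metering if the range straddles the target.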